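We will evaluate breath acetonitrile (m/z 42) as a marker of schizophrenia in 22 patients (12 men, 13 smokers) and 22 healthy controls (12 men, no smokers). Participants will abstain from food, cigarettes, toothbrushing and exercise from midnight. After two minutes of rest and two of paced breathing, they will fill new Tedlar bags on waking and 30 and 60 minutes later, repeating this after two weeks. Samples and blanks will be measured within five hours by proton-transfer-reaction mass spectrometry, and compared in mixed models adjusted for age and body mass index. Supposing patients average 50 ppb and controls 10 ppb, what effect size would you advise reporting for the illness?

Acetonitrile is abundant in tobacco smoke and is a well-established breath marker of smoking. It distributes through body water and clears slowly, with a half-life of roughly a day or more. Eight hours of abstinence would therefore leave around 80% of the smoking-related excess. Repeated sampling would reproduce that excess, and neither blanks nor adjustment for age and body mass index would remove it.

Smoking is sufficient to explain the entire difference. If the nine nonsmoking patients matched controls at 10 ppb, the 13 smokers would need to average about 78 ppb to bring the patient mean to 50 ppb. That is an ordinary concentration for smokers.

No illness effect size should be reported from this comparison. The 40 ppb, fivefold difference can be described only as a group difference confounded by smoking, and the illness contribution is most likely near zero. The informative estimate compares the nine nonsmoking patients with the 22 controls, with a confidence interval and cotinine checks for unreported or passive exposure. Extending that estimate to smokers would require controls matched for cigarette consumption.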